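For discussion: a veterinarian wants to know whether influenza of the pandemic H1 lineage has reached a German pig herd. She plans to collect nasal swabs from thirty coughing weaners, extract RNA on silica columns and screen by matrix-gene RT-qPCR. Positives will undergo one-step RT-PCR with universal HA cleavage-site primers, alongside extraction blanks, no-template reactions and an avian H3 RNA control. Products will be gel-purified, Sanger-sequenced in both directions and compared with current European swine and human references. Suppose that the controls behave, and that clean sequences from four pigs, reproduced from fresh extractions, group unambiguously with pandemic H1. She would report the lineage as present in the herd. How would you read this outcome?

Let's start with the primers. Universal cleavage-site assays were designed largely around avian influenza, and they rely on conserved binding sites that some swine viruses may match poorly. We could therefore miss a lineage, or amplify only one member of a mixed infection. That would matter if she were declaring something absent, but primer bias cannot turn another haemagglutinin into pandemic H1. Likewise, the avian H3 control says little about sensitivity for swine strains, but four pigs have amplified anyway.

Next we ask whether a short fragment can separate the relevant viruses. German pigs carry avian-like and human-like H1 lineages as well as the pandemic one, and a short read might fall between them. Here the comparison includes current European swine and human references, and the grouping is unambiguous. The fragment may not tell us whether the virus came recently from people or from other pigs, and it cannot reveal reassortment in the other segments, but she is claiming only the H1 lineage.

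Could the sequence have come from something other than infection? The positive control is H3, so it cannot be the source. Clean blanks and repeat extractions make laboratory carryover unlikely. An infected sampler could in principle contaminate a swab, but four reproducible positives from coughing weaners are far better explained by infected pigs. Injected, inactivated vaccines of the kind used in German herds should not put viral RNA in the nose.

None of these risks seriously threatens the conclusion. We can be very confident that influenza carrying a pandemic-lineage H1 is present in the herd, and she should report it as planned.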